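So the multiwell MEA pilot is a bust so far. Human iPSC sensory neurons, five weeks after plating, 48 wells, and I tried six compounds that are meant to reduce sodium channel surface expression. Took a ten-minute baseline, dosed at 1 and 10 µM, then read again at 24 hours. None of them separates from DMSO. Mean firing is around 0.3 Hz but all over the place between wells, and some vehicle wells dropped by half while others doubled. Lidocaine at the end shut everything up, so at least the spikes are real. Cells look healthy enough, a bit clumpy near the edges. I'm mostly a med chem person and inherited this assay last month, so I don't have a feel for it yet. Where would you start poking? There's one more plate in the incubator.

I'd start with the low, unstable firing, which could easily hide real effects. Hold off dosing the last plate.

1. Reanalyze using electrodes above about five spikes per minute at baseline, normalizing each well to itself. If only a few qualify, clumping is probably costing you coverage.
2. Check vehicle stability over 24 hours. Equilibrate for 20 minutes at 37°C with CO2, record at the same interval after feeding, and match DMSO at 0.1% or less.
3. Evoke firing electrically or by warming to about 42°C, since healthy sensory neurons are naturally quiet.
4. Once that's reproducible, test two compounds at 24 and 72 hours, with at least six wells each and submaximal lidocaine to check sensitivity.

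If it stays noisy, patch sodium currents instead, because neurons can lose many channels and still fire. If the compounds target Nav1.8 anchoring, compare with and without 250 µM 8-Br-cAMP for 30 minutes just before recording. Loss of anchoring may only show after sensitization, though that's uncertain in iPSC neurons.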